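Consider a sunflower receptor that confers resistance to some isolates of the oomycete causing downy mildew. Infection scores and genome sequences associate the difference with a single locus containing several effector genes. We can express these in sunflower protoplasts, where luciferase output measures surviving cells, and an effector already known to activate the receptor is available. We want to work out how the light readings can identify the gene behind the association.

Most people would first pair each candidate with the receptor. But an activating effector shared by every isolate produces no association, so the locus may instead encode its suppressor.

Let receptor alone give light B, and receptor plus activating effector give a clearly lower D. Death therefore costs B − D. A candidate preventing a fraction f of that loss gives, with both present,

S = D + f(B − D), so f = (S − D)/(B − D).

Without the activating effector, the loss is zero, and a suppressor reads B whatever f is. Pairs therefore contain no information about suppression.

Hence, from the outset, test alleles from resisted and infecting isolates with the receptor, both with and without the activating effector. Fix its dose, balance DNA with neutral plasmid, and compare within preparations. The derivation assumes no toxicity or general reporter effects, which receptor-free wells check.

Suppression predicts positive f, possibly well below one, for only the infecting allele, with neither allele shifting B. Ordinary recognition predicts receptor-dependent death from only the resisted allele. Either conclusion should also predict the isolates' infection scores.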